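Dear student,

An instrument that can't see the members of a group will call the group one thing. Add members, and that thing gets bigger or richer while the tally stays put.

People who sequence single mouse white blood cells find haemoglobin messages in many wells. The sorter checks for one nucleus, and red cells have none, so they probably travel along undetected. The number of recorded cells is unchanged, but their contents are inflated.

People who size lentiviral delivery vectors by scattered light can find objects several times wider than a virus. Purification removes serum proteins that keep the particles apart, and they cling together, probably through sugars on their coats. Many small things are read as one large one.

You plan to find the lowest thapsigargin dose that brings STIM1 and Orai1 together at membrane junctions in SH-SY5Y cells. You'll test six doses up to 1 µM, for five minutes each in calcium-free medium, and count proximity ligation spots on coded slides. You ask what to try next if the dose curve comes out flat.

Raising the dose should put more pairs into confined sites, which is just where a tally can stop following its contents. A spot would be your well or vector cluster, with added pairs as its unseen passengers. You might then call an effective dose ineffective.

These spots can in fact swell after store depletion without increasing in number. We don't know that merging is responsible, and some laboratories see clear increases in count, so let your own cells decide.

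Serum can disperse a vector, but you need your clusters intact. Before changing doses or antibodies, compare vehicle with 1 µM thapsigargin for spot count, mean area and integrated intensity. Amplify the slides together, hold the threshold constant, and keep large, irregular spots whole. Check that area and intensity agree, and that modest threshold changes preserve the result. Then settle on the measure that separates those controls most reproducibly, and use it for a fresh dose series.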